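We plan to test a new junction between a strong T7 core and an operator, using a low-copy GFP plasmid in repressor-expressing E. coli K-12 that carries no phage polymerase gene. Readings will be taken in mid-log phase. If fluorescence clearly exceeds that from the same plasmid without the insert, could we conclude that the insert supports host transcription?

Best answer: Signal from something supposedly off raises the possibility that suppression has left a remainder. Repressed T7 promoters do that, retaining a leak that extra repressor cannot remove. It is proportional to T7 polymerase level divided by the core's activation constant, with a coefficient set by the operator arrangement, so strong cores usually leak most.

However, that leak needs the phage polymerase, and your strain has no gene for it. The drive is zero, however strong the core. You can make the ordinary interpretation: the extra expression depends on host transcription, most likely from a promoter created in the insert. Run the comparison as planned, and if it is positive, redesign the junction or include its measured activity in that construct's background.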